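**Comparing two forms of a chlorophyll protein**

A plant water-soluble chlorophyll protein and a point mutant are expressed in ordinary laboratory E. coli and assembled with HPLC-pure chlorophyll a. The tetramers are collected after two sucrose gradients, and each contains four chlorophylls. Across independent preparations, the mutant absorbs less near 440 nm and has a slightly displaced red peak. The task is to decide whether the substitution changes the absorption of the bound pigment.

A blue difference needs care when the samples are photosystems extracted from photosynthetic membranes. Those preparations can retain unequal amounts of loose carotenoid, which imitates a mutation effect at 350–520 nm, so their difference spectra should be compared before and after an additional gentle gradient.

Here, however, the host makes no carotenoids, and the only pigment supplied was pure chlorophyll a. Neither sample has any carotenoid to carry over. The feature near 440 nm lies in chlorophyll's own Soret band, and the existing spectra can be subtracted without a third gradient.

Correct each spectrum against its matched blank. Because the chlorophyll counts are equal, scale both to the same area over 550–750 nm, and subtract wild type from mutant. Adjacent positive and negative lobes indicate that a band has moved toward the positive lobe. Compare their size with the differences among independent wild-type preparations. Blue and red features that exceed this variation can both be reported as effects of the substitution on bound chlorophyll.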